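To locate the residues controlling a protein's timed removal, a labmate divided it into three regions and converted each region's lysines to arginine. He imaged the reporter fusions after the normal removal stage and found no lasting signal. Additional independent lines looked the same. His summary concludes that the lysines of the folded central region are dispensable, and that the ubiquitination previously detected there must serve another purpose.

The effects of substitutions do not necessarily add up. A change that preserves a protein can be counteracted by other changes in the same construct, so these images cannot support his conclusion. The additional lines only repeat the same design.

He should take the lysines with the best ubiquitination evidence and replace them one at a time and as one small set, keeping changes within the fold to a minimum. The set may include sites from other regions. He also needs images from before removal begins, with wild type alongside. A mutant that was scarce from the outset reveals little by being absent later, though a normal starting level is no guarantee either.

Next he should score the proportion of stage-matched cells with signal in each line. If the set persists, he should test its likeliest site against its remaining sites. If no single change works, small combinations will test for redundancy.

How commonly stabilization is hidden this way is unknown. The central region is still a candidate, and the smaller mutants will help decide whether it matters.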